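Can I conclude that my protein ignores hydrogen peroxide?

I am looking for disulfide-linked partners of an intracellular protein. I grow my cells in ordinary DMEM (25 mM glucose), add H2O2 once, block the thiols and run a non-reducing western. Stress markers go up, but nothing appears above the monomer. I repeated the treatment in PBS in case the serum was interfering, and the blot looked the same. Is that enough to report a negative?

Best answer: Not yet. Grow the cells in low-glucose DMEM (5.6 mM), trying overnight and several days, and add the peroxide in that medium too. Cells raised on plentiful glucose can show almost no complexes, probably because their NADPH supply lets them reduce disulfides as these form. Your PBS experiment still used those same well-fed cells. The evidence is thin, coming from tagged p53 in one cell line, so run both glucose levels side by side, each with an untreated control, before calling your protein unresponsive.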